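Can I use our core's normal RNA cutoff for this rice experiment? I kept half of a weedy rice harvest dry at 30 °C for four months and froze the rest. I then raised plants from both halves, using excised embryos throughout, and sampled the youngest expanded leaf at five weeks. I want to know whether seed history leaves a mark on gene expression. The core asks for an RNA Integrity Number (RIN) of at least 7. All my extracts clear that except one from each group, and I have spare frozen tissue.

A RIN is calculated from an electrophoresis trace, and it mainly reflects the condition of the ribosomal RNA in the extract. It therefore depends on what those molecules went through, both in the tissue and at the bench.

Seed history matters when you extract the seeds themselves, imbibed but not yet germinated. A few months of warm, dry storage can leave them about two units below dormant seeds, probably through storage damage or the breakdown of stored transcripts. A cutoff of 7 can then exclude an entire treatment.

You sampled leaves from five-week-old plants. Their RNA was made during growth, long after storage ended. Your two failures are also split between the groups, as you would expect from ordinary handling trouble.

Keep the cutoff of 7. Extract those two samples again from the spare tissue, keeping it frozen during grinding and using RNase-free reagents. Look at the traces as well, because chloroplast ribosomal peaks can lower the score of intact leaf RNA. Then prepare all the libraries together and run your planned comparison.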